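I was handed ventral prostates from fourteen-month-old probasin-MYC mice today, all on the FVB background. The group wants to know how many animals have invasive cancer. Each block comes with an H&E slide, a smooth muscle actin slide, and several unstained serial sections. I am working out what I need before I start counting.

Actin alone would inflate my count, since cribriform glands can be almost bare of muscle while still in situ and holding on to basal cells. I'll therefore use the spare sections for p63, checking that benign glands stain. I'll call definite cancer only where infiltration coincides with total p63 loss on two levels. Small buds entering stroma get their own column as apparent microinvasion, with basal status noted. I should search for those around cribriform glands, where they originate, and expect quieter nuclei than in prostatic intraepithelial neoplasia.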